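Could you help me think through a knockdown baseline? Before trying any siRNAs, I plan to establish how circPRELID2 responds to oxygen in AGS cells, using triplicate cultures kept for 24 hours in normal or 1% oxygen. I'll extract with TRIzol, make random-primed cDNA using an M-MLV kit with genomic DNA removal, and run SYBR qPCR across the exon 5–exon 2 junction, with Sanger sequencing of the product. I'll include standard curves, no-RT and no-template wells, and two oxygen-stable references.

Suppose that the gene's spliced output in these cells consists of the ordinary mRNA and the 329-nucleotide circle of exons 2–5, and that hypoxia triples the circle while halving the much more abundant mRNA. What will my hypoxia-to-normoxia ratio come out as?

Let's set the normoxic circle at 1 and, for illustration, the mRNA at 100. Hypoxia takes them to 3 and 50. Our divergent primers face away from each other on ordinary mRNA, so it shouldn't amplify, but could something else supply the junction? Rearranged DNA is covered by DNA removal and the no-RT wells. Trans-spliced linear RNA would give the same Sanger sequence, but your premise excludes it.

We could also manufacture junctions if reverse transcriptase switches templates on the abundant mRNA. If that contributed a tenth as much as the normoxic circle, we would get 3.05/1.1, or about 2.8. To pull the ratio down to 2, it would need to reach two-thirds of the true signal. Switching is rare and seldom lands precisely on splice boundaries, so that is unlikely with a clean junction sequence.

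Next, M-MLV can travel around a 329-nucleotide circle more than once, making several junction copies per molecule. Even a severalfold gain applies to the same circle under both conditions, so it cancels. Primers and nucleotides greatly exceed this scarce template, so tripling it exhausts nothing, and the standard curves will check the qPCR range.

We should therefore get a ratio of about 3, with the junction appearing roughly 1.6 cycles earlier in hypoxia after normalising to your stable references. The halved mRNA doesn't enter that calculation, although normalising to it would give about 6. Your design is suitable for this baseline.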